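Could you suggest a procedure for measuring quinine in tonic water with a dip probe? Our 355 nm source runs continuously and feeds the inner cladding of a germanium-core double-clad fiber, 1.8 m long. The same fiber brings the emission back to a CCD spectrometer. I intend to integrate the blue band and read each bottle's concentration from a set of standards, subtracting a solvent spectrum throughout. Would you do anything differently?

Your subtraction is the right correction. Fiber fluorescence can share quinine's wavelengths, so filtering alone may leave some behind. With short 355 nm pulses in the cladding of one fiber of this kind, that background arrives ahead of the sample's light and can be gated away. Your source is continuous, however, so there are no arrival times to separate.

Record the solvent with the same power, coupling and exposure as the samples, and subtract it from every spectrum. Choose a low-fluorescence fiber if background noise obscures your weakest standard. Otherwise, run the calibration as planned.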